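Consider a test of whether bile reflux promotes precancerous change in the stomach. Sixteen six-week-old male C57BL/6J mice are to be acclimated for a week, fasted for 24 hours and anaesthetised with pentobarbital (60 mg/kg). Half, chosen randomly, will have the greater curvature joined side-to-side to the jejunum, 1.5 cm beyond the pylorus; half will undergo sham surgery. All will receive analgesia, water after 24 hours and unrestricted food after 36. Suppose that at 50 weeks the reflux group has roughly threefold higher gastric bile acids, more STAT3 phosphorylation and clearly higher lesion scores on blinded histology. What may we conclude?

We may conclude that surgically induced reflux of bile-containing intestinal contents promotes precancerous gastric change in these male mice, and that this is accompanied by increased STAT3 activation.

Random allocation makes the operation the reasonable explanation for the difference. Both groups share the fasting, anaesthesia, abdominal surgery, analgesia and recovery schedule, and the acute effects of these are long past by 50 weeks. The threefold rise in gastric bile acids confirms that the anastomosis delivered the intended exposure, while blinding protects the lesion scores from the observer's expectations. Eight mice per group gives only a rough estimate of effect size, but can reveal a clear difference.

Could the new connection have caused the lesions by disturbing nutrition? That would require a substantial, lasting deficit that itself promoted gastric pathology. A side-to-side join removes no stomach and leaves the pylorus open, so food can still follow its normal route. Even food taking the shortcut skips only about 1.5 cm of a small intestine roughly 35 cm long. With unrestricted feeding, a brief postoperative weight loss followed by recovery is much more likely than chronic malnutrition. Modestly reduced intake also tends to restrain tumour development in mice. Body weight is therefore an unconvincing explanation for the higher scores.

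Reflux, by contrast, acts directly on the tissue that changed. Bile acids are detergents that weaken the mucosal barrier and injure epithelial cells, and nearly a year of repeated injury, inflammation and repair is a credible route to metaplasia and dysplasia. Increased STAT3 phosphorylation fits that process, although showing that the lesions depend on STAT3 would take an experiment that blocks it. On the question this study set out to test, the result supports bile reflux as a promoter of precancerous change in the stomach.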